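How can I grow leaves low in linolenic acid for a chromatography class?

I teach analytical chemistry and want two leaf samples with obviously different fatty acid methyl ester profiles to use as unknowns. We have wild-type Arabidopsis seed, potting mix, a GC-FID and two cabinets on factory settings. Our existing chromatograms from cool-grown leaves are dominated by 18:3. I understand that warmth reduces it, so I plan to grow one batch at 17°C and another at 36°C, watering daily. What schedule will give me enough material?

Allow about five weeks, and hold the hot cabinet at 80% relative humidity or higher. That setting may decide whether you have anything to extract. Potted Arabidopsis can grow for about a month at 36°C in humid air, but near 60% it is likely to stall or die despite daily watering.

The probable reason is that water leaves the seedlings faster than their roots supply it. The air's drying power is its vapor pressure deficit, in kPa:

VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100).

Here T is in °C and RH is percent humidity. At 36°C, going from 60% to 80% halves the deficit from 2.4 to 1.2 kPa.

1. Heat the cabinet and log conditions at leaf height. If humidity is below 80%, add a humidifier or vented covers, then verify the temperature again.
2. Start both batches at 17°C for seven days under continuous light at 120–150 µmol m⁻² s⁻¹.
3. Move one batch to 36°C and keep it humid until harvest. Aim for a similar deficit in the cool cabinet, which means roughly 40% humidity at 17°C.
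4. Watch for new leaves. If growth stops, compare humidities at 36°C before deciding that your strain cannot take the heat.
5. Pick expanded rosette leaves after 25–30 days. Major changes in the 18-carbon acids take over a week, so early picking weakens the contrast.
6. Have the class prepare and run the methyl esters, then calculate the double bond index as Σ(mol% × number of double bonds)/100.

Expect 18:3 to make up about half the fatty acids in cool leaves and a fifth in hot ones. Save next year's seed from the cool batch, because the hot plants will be sterile.

The 80% figure rests on one laboratory's experience, so try a few pots before term starts.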